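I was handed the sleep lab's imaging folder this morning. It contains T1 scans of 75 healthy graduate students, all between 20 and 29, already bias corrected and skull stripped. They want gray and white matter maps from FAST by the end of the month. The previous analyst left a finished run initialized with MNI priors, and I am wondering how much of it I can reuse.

I shouldn't reuse those segmentations. MNI seeding can bias FAST even in people this young, and averaging the outputs would build some of that bias into my own priors. I'll segment without priors, inspect the partial volume maps, warp them to a template made from this age group, and average each tissue. Then I'll register those priors to each student and resegment with `-A` and the `-a` transform. I must include `-P`, because I need the age-matched maps guiding the final classification as well as the start.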